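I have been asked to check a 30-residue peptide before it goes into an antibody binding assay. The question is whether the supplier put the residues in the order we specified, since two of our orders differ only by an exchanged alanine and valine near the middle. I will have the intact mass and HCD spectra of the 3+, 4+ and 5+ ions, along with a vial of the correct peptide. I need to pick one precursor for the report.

A fragment's mass tells me which residues it contains, but nothing about their handedness. That is why locating a D-residue by HCD depends on intensity differences from an all-L reference, and why charge can matter so much there. Liraglutide shows its central D-residues from the 4+ precursor, while 3+ gives a full set of fragments and leaves them hidden. For that sort of job I would choose the charge using a known central epimer.

Is that my job here? No, I am being asked about residue order. Alanine and valine differ by 28.031 Da, so exchanging them moves every b or y ion that contains just one of the two positions. Any precursor that cleaves between them will give me the answer directly, and an epimer standard would add nothing.

I will match fragments against both expected sequences, check that the cleavages around those positions are present, and word the report as a confirmation of sequence. I am going with whichever precursor gives the best coverage.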